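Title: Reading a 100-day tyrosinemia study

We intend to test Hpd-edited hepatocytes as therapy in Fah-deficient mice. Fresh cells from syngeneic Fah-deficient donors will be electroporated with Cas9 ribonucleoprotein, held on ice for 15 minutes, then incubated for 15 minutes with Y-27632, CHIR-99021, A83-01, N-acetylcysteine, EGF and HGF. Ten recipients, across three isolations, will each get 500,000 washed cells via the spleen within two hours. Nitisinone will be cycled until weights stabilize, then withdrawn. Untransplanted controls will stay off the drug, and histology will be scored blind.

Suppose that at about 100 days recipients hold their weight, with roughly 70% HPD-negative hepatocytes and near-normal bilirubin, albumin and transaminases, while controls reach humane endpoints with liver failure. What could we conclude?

Losing HPD blocks tyrosine breakdown upstream of the toxic metabolites that kill Fah-deficient hepatocytes, as nitisinone does. Edited cells therefore survive and expand when the drug is withdrawn, while unedited cells die.

Could electroporation have left the cells too damaged to support the liver? It can kill some and reduce initial engraftment, but membranes reseal within minutes and the ribonucleoprotein is gone within days. Reaching 70% of the liver means that a fraction of 500,000 cells produced tens of millions, requiring roughly seven or more doublings. Lasting functional damage would show as low albumin, raised bilirubin and weight loss, and you see none of these. It would also reduce the benefit, so it could not explain the rescue.

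You could conclude that the Hpd-edited hepatocytes engrafted, repopulated most of the liver and functioned well enough to prevent liver failure after nitisinone withdrawal, through about 100 days. This is an effective metabolic rescue in this model, achieved by converting those cells' type I tyrosinemia defect into the much milder type III block.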